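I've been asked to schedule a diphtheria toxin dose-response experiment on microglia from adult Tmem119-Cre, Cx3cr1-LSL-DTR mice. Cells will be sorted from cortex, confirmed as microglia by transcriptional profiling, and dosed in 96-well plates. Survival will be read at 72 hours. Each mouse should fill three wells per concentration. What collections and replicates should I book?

Killing by marker makes me pause, because any other population sharing the markers can die under the target's name. In this cross, injected toxin removes lung interstitial macrophages, which express both genes, at around a tenth of the dose shown to reduce microglia. An animal pilot therefore needs a body-wide expression survey, low doses and early harvests.

But that requires toxin to reach a second population. Mine will touch only independently identified microglia in a dish, so the deaths will be theirs.

I'll collect brain alone and keep the 72-hour reading. Each mouse gets a full dilution series with vehicle wells, and I'll average the triplicates and treat mice as the replicates.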